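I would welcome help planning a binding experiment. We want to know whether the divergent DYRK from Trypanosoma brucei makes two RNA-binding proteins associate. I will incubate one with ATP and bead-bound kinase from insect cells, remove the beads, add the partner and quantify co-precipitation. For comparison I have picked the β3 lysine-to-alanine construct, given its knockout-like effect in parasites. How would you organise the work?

Start by finding a control that leaves your protein unphosphorylated. The construct you picked keeps approximately 50% of wild-type activity in a generic-substrate assay. Its dominant effect is no measure of catalysis, since several barely active mutants leave the parasite response intact. If it also modifies your protein, both samples could bind alike even when phosphorylation drives assembly.

First, make fresh beads carrying wild type, the lysine mutant, a catalytic-aspartate mutant and an activation-loop mutant. Make mock beads from cells expressing none of them.

Next, adjust to equal kinase by immunoblot and measure initial rates on a generic substrate, with ATP as in your planned treatment. Look for good expression and a rate close to the mock beads, with wild type far above. If every mutant remains active, improve the purification before continuing.

Finally, confirm that your choice adds little phosphate to the RNA-binding protein over the full incubation, as generic-substrate rates may not transfer. Then run the co-precipitation with three arms: wild type, mock and the mutant that passed.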